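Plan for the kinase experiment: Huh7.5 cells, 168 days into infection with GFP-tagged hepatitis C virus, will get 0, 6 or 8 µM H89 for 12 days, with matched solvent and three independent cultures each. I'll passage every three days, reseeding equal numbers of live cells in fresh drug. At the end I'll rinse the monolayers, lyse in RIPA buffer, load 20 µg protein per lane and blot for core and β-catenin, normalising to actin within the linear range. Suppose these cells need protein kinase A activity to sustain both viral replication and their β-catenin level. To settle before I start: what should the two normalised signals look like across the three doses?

H89 inhibits protein kinase A, and 6 to 8 µM is within the range normally used in intact cells. Replacing it at each passage maintains exposure. If viral replication needs the kinase, less viral RNA will be available for translation, and twelve days is ample for existing core to be degraded or diluted by division. β-catenin turns over faster, so it should also have fallen by harvest.

Could twelve days of drug lower core just by killing cells or slowing their growth? Having fewer cells would not do it, because each passage restarts with equal live numbers, rinsing removes floating dead cells, and each lane gets 20 µg of protein normalised to actin. Toxicity would have to deplete core and β-catenin relative to other proteins in the surviving cells. Severe growth arrest can depress viral replication, but that would be obvious in the counts at each passage, and it would push core in the direction already predicted. It does not change the expectation.

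The two doses differ by only a third, so the gap between them may be smaller than the variation among three cultures. The clearest comparison will be each dose against solvent.

**Both core/actin and β-catenin/actin should be highest at 0 µM, lower at 6 µM, and as low or somewhat lower again at 8 µM.**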